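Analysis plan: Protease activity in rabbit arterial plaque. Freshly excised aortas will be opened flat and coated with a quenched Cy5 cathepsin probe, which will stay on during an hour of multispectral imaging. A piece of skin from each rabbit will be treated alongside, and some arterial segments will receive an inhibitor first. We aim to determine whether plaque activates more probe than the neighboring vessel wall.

Rationale. Intact and activated probe will be fitted as separate components. Intact probe emits residual light, potentially with a different spectrum. A single dye component would mostly score that light as activity, inflating normal wall and weakening plaque contrast. First-frame subtraction would leave errors wherever liquid later collects or runs off.

1. All cubes will be acquired with the same settings, from 630 to 850 nm in 10 nm steps.
2. Before coating, one cube will supply each specimen's autofluorescence and the bare-stage spectrum.
3. The intact reference will come from skin immediately after coating and will be compared with probe in a tube. Plaque is unsuitable because activation could begin almost at once.
4. The activated reference will come from plaque at maximal activation. We will locate that time from the series, since the roughly 30 minutes used for tumors may not transfer. Sampling on tissue includes binding and optical effects that purified enzyme may miss.
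5. Matching autofluorescence will be subtracted from both probe references.
6. Every cube will be fitted with this fixed library and nonnegative weights: I(λ,t) = a(t)·Activated(λ) + u(t)·Intact(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).
7. The outcome, plotted against time, will be summed activated signal minus its pre-probe value, divided by treated area and, if it varies, applied volume.
8. We will accept the separation if the peak-normalized probe spectra differ beyond replicate scatter and skin remains in the intact channel while activated signal climbs in plaque.
9. Inhibitor-treated segments must show reduced activation, because solvent and concentration can also alter spectra.
10. Any rinsed specimens will be analyzed separately, as washing may remove half or more of the signal.

Limitations. Support for the spectral shift is limited, and its advantage over baseline subtraction is unmeasured. We will report results both including and excluding the intact component. If the spectra coincide or their weights trade off erratically, we will use one dye spectrum with baseline subtraction and the inhibitor control.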